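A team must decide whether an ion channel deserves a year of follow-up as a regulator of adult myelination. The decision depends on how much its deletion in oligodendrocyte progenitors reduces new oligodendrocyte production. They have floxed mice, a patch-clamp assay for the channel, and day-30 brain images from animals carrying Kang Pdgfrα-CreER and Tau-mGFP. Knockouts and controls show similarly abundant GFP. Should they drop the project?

An image sums fluorescence from every cell expressing the recombined reporter:

Total GFP = progenitor signal + progeny signal + other signal.

Kang is specific with Rosa26-YFP, but with Tau-mGFP the last term can apparently dominate, early or late, even after one tamoxifen dose. Similar totals therefore cannot justify stopping.

To recover countable cells, use Rivers Pdgfrα-CreERT2. The extra signal is poorly characterized, so validate at days 7 and 30 with vehicle and Cre-negative controls. Separate the first two terms by PDGFRα staining, and check that progenitor labeling matches between genotypes.

The weaker driver introduces dilution. If deletion removes current c from a fraction f of cells, the mean reduction is R = cf. Since c is common to both drivers:

f(Rivers) ≈ f(Kang) × R(Rivers) / R(Kang).

With f(Kang) near 0.9, expect f(Rivers) around one half, so a real phenotype could look small.

Base the decision on confirmation in Kang mice without Tau-mGFP. Provide EdU water (0.2 mg/mL) from day 7 for about 24 days, verify nearly complete progenitor labeling, and compare densities of EdU-positive, CC1-positive cells.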